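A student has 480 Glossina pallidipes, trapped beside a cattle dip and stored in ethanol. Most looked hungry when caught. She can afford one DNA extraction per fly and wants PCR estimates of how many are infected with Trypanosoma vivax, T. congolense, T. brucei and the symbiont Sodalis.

**What should she extract?** She should use the head with its proboscis, removed with a fresh blade.

**Why not everything?** Even hungry flies can contain swallowed trypanosome DNA, which inflates prevalence. Preliminary evidence suggests it lasts up to eight days in abdomens but only 24 hours in heads. Testing some paired abdomens shows how much the choice matters.

**Will she lose any of her four targets?** Heads yield all four, including T. brucei far more often than salivary gland dissection suggests. She will, however, miss infections confined to the midgut.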